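When is a difference between groups really a difference in what was sampled?

In developing fly wings, slow-growing mutant cells cover more tissue in females than in males, for unknown reasons. A treatment group that happens to be rich in females can therefore seem to have rescued those cells.

A lung-function reference pooled across ancestries predicts surprisingly large volumes in very old people, probably because groups with larger volumes dominate its oldest data. In both cases, the comparison leans toward whichever members have become better represented.

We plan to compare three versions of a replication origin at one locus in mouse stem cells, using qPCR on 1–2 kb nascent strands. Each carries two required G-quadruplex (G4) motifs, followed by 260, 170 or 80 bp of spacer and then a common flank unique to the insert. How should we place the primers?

Positions around the origin correspond to the sexes or ancestries. A common amplicon would sample closer to the motifs with each deletion, and could flatter the shorter versions. In chicken cells, a move of under 200 bp can change the signal about twofold, despite the strands' length. That evidence is narrow, so treat the effect in mouse as a suspicion and design around it.

1. Count downstream along the G-rich strand from the last G4's 3′ end.
2. Centre amplicons 70, 160 and 250 bp into the respective flanks, putting each at 330 bp, within about 20 bp.
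3. Calibrate each pair on that line's genomic DNA, and normalise to an endogenous origin.
4. Run all pairs on two independent clones per version, plot enrichment against distance, and accept only differences that persist at matched distances.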